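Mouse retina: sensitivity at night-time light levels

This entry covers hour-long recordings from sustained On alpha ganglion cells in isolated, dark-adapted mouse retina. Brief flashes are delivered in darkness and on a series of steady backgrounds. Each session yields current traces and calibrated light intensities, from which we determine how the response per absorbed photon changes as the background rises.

1. Record every dark response you need first, at several flash strengths. In macaque On parasol cells, darkness suppresses weak responses, and even nonbleaching light appears to lessen that suppression afterward. Later dark blocks can therefore conceal rundown.
2. Find a dim background on which responses are repeatable and doubling the flash doubles the response. Try 0.05 isomerizations per rod per second, but verify it, since that value comes from macaque practice.
3. Measure this reference immediately and after each test background, using one fixed flash. This compares the cell with itself in a reproducible state.
4. Subtract each preflash baseline and divide by flash strength to obtain gain. Let gain plateau, so that lingering adaptation is not mistaken for drift.
5. Reject periods when reference gain stays shifted beyond its trial-to-trial uncertainty, because they would distort the curve.
6. Before trusting repeated darkness in mouse, compare dark responses before and after exposure. The macaque evidence is limited and may not transfer. Changed dark gain alongside steady reference gain points to light history.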